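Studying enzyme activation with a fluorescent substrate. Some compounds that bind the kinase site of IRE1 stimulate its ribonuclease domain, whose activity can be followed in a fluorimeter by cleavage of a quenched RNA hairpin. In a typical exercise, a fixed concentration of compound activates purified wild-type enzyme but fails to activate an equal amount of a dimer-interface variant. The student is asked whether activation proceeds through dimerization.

First establish that the variant still binds the compound. Interface substitutions can alter a distant pocket, and an unoccupied enzyme would be just as unresponsive. Titrate the compound against an ATP-site tracer on each protein, keeping protein well below the IC50. Using each protein's own tracer Kd, calculate Ki = IC50 / (1 + [tracer]/tracer Kd). Repeat this for every compound, since some may be spared. If affinity falls, rerun the cleavage assay at saturating concentrations. Lost activation supports a dimer requirement only when the variant is both occupied and demonstrably monomeric.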